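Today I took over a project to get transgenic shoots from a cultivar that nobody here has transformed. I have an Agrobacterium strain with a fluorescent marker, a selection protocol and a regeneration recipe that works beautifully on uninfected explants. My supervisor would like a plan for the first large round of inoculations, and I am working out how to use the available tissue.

Above all, I need to compare different auxins on explants that have actually been inoculated and put under selection. Our recipe only tells me what uninfected cells need. I could commit all my tissue to it and end up with nothing but glowing callus. Simply adding more of its auxin might fail too, since even close relatives such as IBA and IAA can behave differently.

I'll try both from 0.1 to 0.5 mg/L, spaced 0.1 apart so that I don't step over a narrow response, against BA from 1.5 to 3.0 mg/L in steps of 0.5. Every group stays on its own combination from preculture until shoots form. Moving them back to our recipe would abandon the conditions I am trying to test.

If success runs at 2%, I need roughly 150 explants per combination to be reasonably sure of seeing any. My score will be independent fluorescent shoots divided by explants inoculated. The grapevine starting point of 2.5 mg/L BA and 0.4 mg/L IAA is thinly supported, so I'll trust it only if it works in our material.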